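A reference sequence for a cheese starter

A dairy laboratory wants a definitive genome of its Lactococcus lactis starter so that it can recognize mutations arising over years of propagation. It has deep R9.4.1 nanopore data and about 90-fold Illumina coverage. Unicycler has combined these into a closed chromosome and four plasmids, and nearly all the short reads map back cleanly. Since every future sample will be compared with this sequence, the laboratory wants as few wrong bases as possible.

The natural choice is to polish with the accurate Illumina reads alone, but this tends to leave several dozen errors. The likely reason is that many lie in repeats, where a short read cannot be assigned to the correct copy. Nanopore reads span these regions and can repair them. They also introduce many errors of their own, but these are mostly homopolymer indels, which short reads correct easily. The laboratory should therefore polish with long reads first.

Begin by running medaka once on the Unicycler assembly, selecting the model that matches the basecaller. Four rounds of Racon may precede it, although they gain very little, and Racon should not follow it. The error count will now have climbed from tens into the thousands. This is expected, and the sequence must not be used in this state.

Next, run NextPolish with the Illumina reads for four rounds, passing each output into the next round. The first does most of the work, and typically only a handful of errors remain at the end. Four rounds of POLCA serve about equally well. Pilon and ntEdit are poor substitutes because they leave too much of medaka's damage behind, and adding Polypolish after NextPolish is unnecessary.

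Finally, prepare a control that receives the same short-read polishing without medaka. Align the two finished assemblies with MUMmer and examine each disagreement against both read sets. Long reads anchored in unique flanking sequence help settle repeats, while well-mapped short reads help settle homopolymer lengths.

The control is worthwhile because the benefit has not been established across species, for R10 reads or for newer software. It also depends on good Illumina coverage throughout. If one plasmid is thinly covered, medaka's errors may persist there and cancel the gain.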